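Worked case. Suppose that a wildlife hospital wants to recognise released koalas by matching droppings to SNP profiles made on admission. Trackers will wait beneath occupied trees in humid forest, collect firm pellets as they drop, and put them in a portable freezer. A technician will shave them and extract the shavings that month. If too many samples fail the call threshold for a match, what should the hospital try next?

Begin by asking where the information sits. It lies on the outside of something otherwise useless for the test. Keeping such an object intact feels protective, but it leaves the separation to a knife, which probably gathers the outer layer unevenly and carries interfering material with it.

The identifying cells coat a plug of leaf fibre, and shavings from frozen pellets typically yield calls at only about a third of loci. Surviving animals would therefore go unrecognised, making the release programme look less successful than it is. The tempting adjustment is to air-dry the pellets before shaving, but this performs about as badly. That fact has to be learned, since the reasoning alone does not supply it.

The next attempt should move the cells into liquid before anything is frozen. Issue wide tubes prefilled with the extraction kit's starting volume of lysis buffer, which is 800 µL of CD1 for PowerFecal Pro. The tracker adds one fresh pellet, shakes it enough to wash all sides without crumbling it, and discards it. Freeze the wash promptly at −20°C, transport it frozen, and extract from it alone within a month. Standardise shaking among trackers, and judge the change by the proportion of samples that pass the matching threshold, because total DNA also counts food and bacteria.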